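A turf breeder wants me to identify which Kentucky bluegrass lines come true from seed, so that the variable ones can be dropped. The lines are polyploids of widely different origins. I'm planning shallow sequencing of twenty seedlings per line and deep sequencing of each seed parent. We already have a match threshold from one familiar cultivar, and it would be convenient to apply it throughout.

That threshold tells me how a clone scores in one cultivar. Before it eliminates another line, I need to know whether that line's parent could pass it herself. Some tetraploid apples fail such a test through genotyping error at low coverage, while their relatives pass. Whether bluegrass does the same is an open question for me, and a wrong assumption could discard a uniform line.

I'll extract each parent twice and run both preparations with her seedlings, at their depth. Then I'll measure agreement with her deep genotype, keeping homozygous and heterozygous sites apart, and compare her with the other parents, including a well-behaved one of similar ploidy.

If her pair sits with the pool, the common threshold stands. If only one sample lags, I'll remake it. If both lag, I'll check that the reference is really hers and inspect mapping and calling. Any gap left after that calls for a baseline built from her own replicates.

An easier threshold might pass off-types and still miss clones. I'll advise the breeder to neither drop nor advance such a line until deeper genotyping confirms the calls.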